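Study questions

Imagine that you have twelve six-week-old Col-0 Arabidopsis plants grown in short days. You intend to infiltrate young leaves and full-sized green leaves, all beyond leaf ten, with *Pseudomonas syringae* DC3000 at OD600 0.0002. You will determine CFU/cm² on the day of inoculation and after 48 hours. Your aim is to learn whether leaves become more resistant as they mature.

Two ages of Col-0 leaf can support similar wild-type DC3000 populations and still differ in resistance: a coronatine-deficient mutant can multiply more in the younger leaves.

**1. What should you add to the experiment, and why?**

Add that mutant, in separate leaves of both ages, at the same dose in 10 mM MgCl₂. Otherwise, a tie could lead you to dismiss a real effect of maturity. The pattern is not consistent across labs, so your first run doubles as a local test.

**2. How should you analyze the counts?**

Confirm that starting numbers match. For each strain, take mean log₁₀ CFU/cm² in young leaves minus the mature mean, with a confidence interval. Test the age × strain interaction, allowing for leaves that share a plant. One significant gap and one nonsignificant gap do not show that the gaps differ.

**3. What follows if the mutant's gap is clearly larger?**

Wild type is masking an age difference in your plants. The counts don't establish a mechanism, so report both strains without assigning a cause, and use both in later work.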